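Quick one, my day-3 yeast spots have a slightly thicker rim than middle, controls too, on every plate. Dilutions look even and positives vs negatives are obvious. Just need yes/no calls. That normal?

Yes, that's normal. Cells get carried to the edge as the drop dries (the coffee-ring effect), and those at the rim then have better access to nutrients, so it grows a little thicker.

With even dilutions and clearly separated controls, it won't affect your yes/no calls. Score each spot against the negative control at the same dilution on the same plate, and photograph the plates today, before background growth creeps up. There's no need to repeat anything.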